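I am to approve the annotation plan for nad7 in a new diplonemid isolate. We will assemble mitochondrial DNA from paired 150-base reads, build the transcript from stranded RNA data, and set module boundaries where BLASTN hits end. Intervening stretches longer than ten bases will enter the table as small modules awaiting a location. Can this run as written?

One criterion, close resemblance, is deciding everything that belongs to each piece. Whatever has changed form will fail such a test while still being there. I remember this from mixed rat brain cultures, where the lectin IB4 lights up round microglia but can leave branched ones lost in the background, lowering the count.

BLASTN will similarly show me unedited module bodies and may drop the rest. In diplonemids, A-to-I and C-to-U edits often crowd together at module ends. Our table could therefore list too many modules, with the real ones too short.

I'll add a step before anything is called a mini-module. For a gap of, say, 18 bases, I'll take about 30 from each neighbour's adjoining genomic flank, oriented like the transcript. I'll continue both alignments ungapped, letting genomic A face cDNA G and genomic C face cDNA T. Either side, or both, may contribute. A convincing fit means moving the boundary and recording an editing cluster, with no added module. Anything unexplained stays listed as unassigned while I search more widely.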